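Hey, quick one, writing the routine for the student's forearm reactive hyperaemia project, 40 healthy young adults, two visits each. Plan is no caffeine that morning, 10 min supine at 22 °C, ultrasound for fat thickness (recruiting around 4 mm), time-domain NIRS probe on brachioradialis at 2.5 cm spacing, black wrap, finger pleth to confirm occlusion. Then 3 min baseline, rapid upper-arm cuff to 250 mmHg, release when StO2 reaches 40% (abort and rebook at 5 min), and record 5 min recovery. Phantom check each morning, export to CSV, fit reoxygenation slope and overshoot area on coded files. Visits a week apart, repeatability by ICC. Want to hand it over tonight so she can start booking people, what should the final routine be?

The step I'd look at hardest is releasing the cuff at 40%. A common target sensibly tries to equalise the hypoxic stimulus, but it only works if nearly everyone gets there. As a rough estimate, resting forearm StO2 starts at 65 to 70% and falls by 4 to 8 points a minute, often flattening later. Slower participants would therefore still be above 40% at five minutes.

Your 4 mm fat layer adds to that risk. Time-domain NIRS improves depth sensitivity, but a standard homogeneous fit at 2.5 cm still mixes muscle with overlying tissue that desaturates much less. The phantom could pass and the finger pulse vanish while the displayed value stalls in the forties. Rebooking would probably repeat the failure, because fat thickness and resting oxygen consumption will barely change. You could end up with a tidy ICC drawn only from fast desaturators, having discarded perfectly usable recoveries from everyone else.

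The other risks look smaller. Arterial leakage is unlikely at 250 mmHg in healthy young adults, and the pleth checks for it. Rapid inflation limits venous pooling, the wrap deals with stray light, and supine rest at a set temperature plus the baseline should settle perfusion adequately. A week is ample to avoid carryover from one brief occlusion, and five minutes of recovery should capture the slope and nearly all the overshoot. A timed occlusion would let the depth of desaturation vary between people, but that is acceptable for a repeatability study, and your traces will show it.

I'd hand it over with one change: release the cuff at a fixed five minutes for everyone at both visits, dropping the 40% target and its rebooking rule. I can't say exactly how many would miss that target on your instrument, but I'm fairly confident the risk of selective losses is too high to build 80 visits around it. She can start booking on that basis.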